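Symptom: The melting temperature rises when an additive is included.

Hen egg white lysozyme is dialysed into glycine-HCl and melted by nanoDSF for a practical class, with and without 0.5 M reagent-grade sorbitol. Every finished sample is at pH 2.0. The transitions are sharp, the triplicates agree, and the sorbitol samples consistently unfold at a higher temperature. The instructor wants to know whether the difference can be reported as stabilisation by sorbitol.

Report the difference as stabilisation by sorbitol, using the samples you already have. Confirm that protein concentration and ramp rate match, average each set of melting temperatures, and calculate Tm(with sorbitol) − Tm(without). Give the replicate scatter, buffer and pH alongside the result.

A rise like this needs more care near or above neutral pH. There, surface histidines and carboxylates can hold stray metal from equipment or a concentrated additive, stabilising even a protein that normally carries none. The check in that case is to melt untreated samples beside ones in which protein, buffer and additive have each been treated with Chelex.

These samples are at pH 2.0. Histidines and terminal amines are protonated, as are most carboxylates, so they cannot capture trace metal to any useful extent. A resin step is unnecessary.

Keep the conclusion to this pH. Sorbitol at this concentration generally stabilises proteins through its effect on the solvent, so the shift does not imply a specific binding site.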